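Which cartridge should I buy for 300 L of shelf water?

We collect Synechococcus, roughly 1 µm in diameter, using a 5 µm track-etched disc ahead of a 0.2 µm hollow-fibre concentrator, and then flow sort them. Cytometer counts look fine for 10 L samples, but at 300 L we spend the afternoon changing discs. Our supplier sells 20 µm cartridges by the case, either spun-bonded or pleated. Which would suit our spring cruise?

Best answer: Hold off on both, and try 35 µm pleated polypropylene first. Either of those 20 µm cartridges can leave you with only about half to two thirds of your cells.

Twenty times the cell diameter sounds generous, but the number only describes the big particles a filter stops. Your disc is a thin sheet with separate holes. A cartridge is a mat of fibres that can trap cells far below its rating, and folding the mat into pleats does little to prevent that. Going coarser is what helps, and at 35 µm you can get nearly everything back, much as with your disc.

Let measured recovery decide the purchase:

1. Dilute a Synechococcus culture in seawater medium, record the volume and keep a sample.
2. Pump it through the entire rig, concentrator included, at the flow you will use at sea. Do replicate runs for each candidate and for your usual disc.
3. Measure the volume of each concentrate, and count both input and concentrate by flow cytometry.
4. Calculate recovery = (recovered concentration × recovered volume) / (input concentration × input volume).
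5. Divide each cartridge's recovery by the disc's, so that you don't blame the cartridge for cells lost in the concentrator. Accept a value near one. If it falls clearly short, try a coarser rating.
6. Repeat with 300 L of real shelf water, because material building up on the fibres may change what they hold back.

Don't skip the check. The evidence for 35 µm is thin, so your brand and strain may behave differently, and it does not cover woven screens, larger cells or cells attached to particles.

You will also see more unwanted plankton in the concentrate. Your sorter can deal with that, but anyone who needs a sharp size fraction without sorting will not get it from so coarse a prefilter.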